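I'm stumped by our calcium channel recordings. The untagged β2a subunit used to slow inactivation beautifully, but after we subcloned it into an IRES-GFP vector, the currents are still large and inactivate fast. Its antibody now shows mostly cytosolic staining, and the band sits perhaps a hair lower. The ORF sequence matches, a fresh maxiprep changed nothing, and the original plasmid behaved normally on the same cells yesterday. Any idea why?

Your β2a has probably lost its N-terminal palmitoylation, which anchors it to the membrane and slows inactivation. Unanchored protein still boosts currents. With the ORF intact, I'd suspect the translation start:

- Leftover cloning bases or a weakened Kozak context could let ribosomes start downstream, skipping the palmitoylated cysteines at positions 3 and 4. This best fits the smaller band.
- An upstream in-frame start from the vector could add residues that impair palmitoylation, although that should raise the band.

Sequence from the promoter through the junction and compare it with the original. Check whether starting at the next in-frame methionine fits the shift, allowing 0.11 kDa per residue. Run both lysates side by side, ideally with a control starting there. A matching band suggests truncation, though mobility alone can't prove it.

Then reclone with the original leader or just a Kozak (GCCACC) before the ATG, removing leftover bases and upstream starts. Keep the native second residue, since changing it can alter N-terminal function. An acyl-RAC assay can confirm lost palmitoylation if needed. Meanwhile, you can keep recording by cotransfecting the original plasmid with a little GFP.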